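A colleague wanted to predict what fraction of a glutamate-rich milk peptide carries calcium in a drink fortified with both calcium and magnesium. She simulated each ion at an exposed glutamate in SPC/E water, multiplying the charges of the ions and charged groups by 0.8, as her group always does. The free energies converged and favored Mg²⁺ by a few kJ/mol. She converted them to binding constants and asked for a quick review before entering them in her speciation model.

Most people would first extend the runs and, if nothing moved, accept the constants. That only tests sampling. A shared factor of 0.8 can describe Mg²⁺ acceptably while underbinding Ca²⁺, which appears to retain more charge when coordinated by oxygen. The resulting false preference, about 3 kJ/mol, would skew her ratio of constants roughly threefold and understate bound calcium.

She should first simulate each ion with acetate, starting at 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Acetate takes the same factor as its ion, and each box stays neutral. After correcting for standard volume and activity, she should adjust each factor if the binding free energy misses its experimental range, roughly −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 for Ca²⁺.

She can then rerun the peptide and report its selectivity beside acetate's. Because 0.85 rests on limited acetate fitting and is unvalidated for protein affinities, she should also vary the free energies by a couple of kJ/mol to see whether her speciation forecast holds.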